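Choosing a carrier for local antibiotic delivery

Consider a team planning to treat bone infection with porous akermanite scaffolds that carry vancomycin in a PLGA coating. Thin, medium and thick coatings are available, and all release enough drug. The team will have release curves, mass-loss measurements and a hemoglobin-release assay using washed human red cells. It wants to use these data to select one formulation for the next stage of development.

Measure hemolysis after 24 hours as well as after one, and base the comparison on the later value. Porous akermanite scaffolds can all appear harmless at one hour, yet range from almost no lysis to about a third of the cells a day later, depending on coating. An early tie therefore cannot show that these formulations are interchangeable. Mass loss is no substitute, since a scaffold that degrades more can be less hemolytic.

Prepare separate triplicates for each time at 37 °C, with constant scaffold mass, volume of sterile isotonic buffer and cell concentration. Include untreated cells, water-lysed cells and cell-free scaffold blanks at both times. Centrifuge, clear the supernatant with another spin, and define A as absorbance at 541 nm minus that at 700 nm, less the blank. With controls of the same age,

hemolysis (%) = 100 × (A_sample − A_untreated)/(A_lysed − A_untreated).

Also incubate dilute lysate for 24 hours with and without each scaffold. If a scaffold removes signal, assess it by counting intact cells. Report both times, and advance the formulation that causes the least lysis at 24 hours.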